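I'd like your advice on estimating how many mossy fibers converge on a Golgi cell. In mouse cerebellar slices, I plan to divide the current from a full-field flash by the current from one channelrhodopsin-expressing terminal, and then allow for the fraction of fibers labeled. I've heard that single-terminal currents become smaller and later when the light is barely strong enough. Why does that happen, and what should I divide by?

The reason hasn't been settled. Faint light might make the terminal release less transmitter. Alternatively, spontaneous currents might be scored as responses on trials that really failed, leaving release all-or-none.

The pattern itself is clear enough to plan around. Near threshold, successes at this synapse are very roughly 40% of their size at higher energy and arrive around 7 ms after the flash, against 1–2 ms. Dividing by them would give roughly two and a half times the fiber count obtained with plateau responses. Experience varies between labs, so step 2 checks yours.

1. Find each terminal's plateau, where more energy no longer enlarges successes. Block inhibition and give 100 µs pulses of 473 nm light in a 9 µm spot at 1 Hz, with 80–100 trials per energy. Expect about a twentyfold spread in the energy required and about 15% failures on the plateau.

2. At a few terminals, interleave 80–100 trials each with the shutter closed, near threshold and on the plateau. Leave out 4-aminopyridine and score the same 10–15 ms throughout. If small, late events outnumber those with the shutter closed, light is producing them, and you should stay on the plateau. If they are equally common, regard them as background, narrow the window and recalculate.

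3. Record the full-field response in the same solution, raising the light until it also levels off.

4. Only then add 15 µM 4-aminopyridine, which can alter release. Move the spot in 2 µm steps with 1 ms pulses, and keep sites that fall silent beyond about 7 µm from their best point. Vertically stacked terminals can still pass.

5. Calculate N = full-field current / (mean plateau current × labeled fraction), treating failures the same way in both currents.

Plateau size is not guaranteed to be the true single-fiber value, so present N as an estimate of inputs retained in the slice, and use the plateau mean as your divisor.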